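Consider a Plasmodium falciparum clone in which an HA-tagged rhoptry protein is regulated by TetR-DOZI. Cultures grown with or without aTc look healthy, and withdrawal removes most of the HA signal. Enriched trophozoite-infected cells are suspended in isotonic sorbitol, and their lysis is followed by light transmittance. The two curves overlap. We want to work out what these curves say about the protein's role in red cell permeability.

Faster sorbitol entry causes earlier lysis, so define permeability as P = 1/half-time. Let the unmodified parent have permeability P₀, unaffected by aTc.

Engineering multiplies this by a factor B, covering the tag, drug selection and any failure of aTc to restore translation fully. Withdrawal multiplies it by a further factor W:

P(+aTc) = P₀ × B

P(−aTc) = P₀ × B × W

Dividing the second expression by the first leaves only W. Overlapping curves therefore arise just as readily from two defective cultures as from two normal ones. Healthy growth cannot distinguish these cases, because rich medium can mask poor transport.

To recover B, measure P₀. Run parent and clone at matched stages, each with and without aTc, after about four weeks off any blasticidin S. Then B is the parent's +aTc half-time divided by the clone's. Confirm that aTc does not shift the parent, and report B, W and the remaining fraction, B × W, with confidence intervals.

Low B means the clone was impaired before withdrawal. If B is also near one, residual protein may suffice, or the protein may be redundant or uninvolved. Follow either result with a knockout.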